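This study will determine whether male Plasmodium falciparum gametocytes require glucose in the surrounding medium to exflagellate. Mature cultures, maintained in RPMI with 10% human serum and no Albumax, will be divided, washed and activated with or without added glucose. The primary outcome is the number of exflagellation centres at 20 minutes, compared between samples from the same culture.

A hasty comparison could declare glucose unnecessary, since 10% serum supplies about 500 µM and the response is half-maximal near 100 µM. Omitting serum would instead make even glucose-fed samples erratic. We will therefore keep 0.1% human serum, contributing about 5 µM glucose, in both arms' washes and activation media. Counts will be normalised to a same-culture control containing glucose and 10% serum. Because evidence for this concentration is limited, we will first confirm in at least three independent cultures that it gives full exflagellation with glucose and none without.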